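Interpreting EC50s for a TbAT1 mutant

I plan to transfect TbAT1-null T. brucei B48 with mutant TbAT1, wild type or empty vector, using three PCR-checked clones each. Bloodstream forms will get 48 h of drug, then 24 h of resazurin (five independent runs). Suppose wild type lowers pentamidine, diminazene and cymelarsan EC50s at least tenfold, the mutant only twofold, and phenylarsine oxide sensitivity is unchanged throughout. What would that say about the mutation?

Let's follow the drug from the well to the fluorescence reading. It must cross the parasite's membrane, accumulate and stop growth, after which the survivors reduce resazurin. B48 lacks both TbAT1 and the high-affinity pentamidine route, so background entry is low, and the empty vector tells us what remains. The tenfold shift with wild type shows that the introduced transporter controls sensitivity.

Could something after entry, such as growth rate or dye reduction, mimic a transport defect over three days? It would have to produce at least a fivefold gap between mutant and wild type, across three clones and for both diamidines and an arsenical. Yet phenylarsine oxide, which diffuses in without a transporter, gives unchanged sensitivity. That makes a general fitness or readout difference unlikely, and argues against altered arsenical handling inside the cell. Drug breakdown or binding in the medium should be shared by all the lines.

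Now let's follow the transporter. PCR tells us the gene is present, but the protein still has to be made, fold and reach the surface. Three agreeing clones make an unlucky integration unlikely, although the mutation itself could leave protein degraded or stranded inside. That would still be a loss of function, but it limits what we can say about mechanism.

We would conclude that the mutation substantially impairs TbAT1-mediated uptake of all three drugs, with some residual function if the twofold shift from empty vector is consistent. We should not convert the EC50 ratios into a percentage of transport activity, because killing need not scale linearly with uptake. To claim that the residue directly affects binding or translocation, we would need comparable surface expression and short uptake measurements with labelled substrate.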